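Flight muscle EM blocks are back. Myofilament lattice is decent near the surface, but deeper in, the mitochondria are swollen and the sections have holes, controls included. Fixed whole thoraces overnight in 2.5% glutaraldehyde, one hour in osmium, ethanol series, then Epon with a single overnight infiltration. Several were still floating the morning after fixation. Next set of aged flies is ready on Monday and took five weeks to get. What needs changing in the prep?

Your fixative most likely isn't reaching the interior, because cuticle blocks it and trapped air keeps the thoraces afloat. Remove the head and abdomen, dip briefly in 70% ethanol to wet the cuticle, rinse in buffer, and bisect each thorax under fixative with a fresh blade.

Use 2.5% glutaraldehyde plus 2% paraformaldehyde in 0.1 M cacodylate, pH 7.2 to 7.4, for two hours at room temperature, then overnight at 4°C. Make sure the halves sink at the start, using gentle vacuum if needed. Wash, then give them two hours in 1% osmium.

The holes may also reflect poor infiltration or residual water, although neither explains the swollen mitochondria. Finish dehydration with three changes of dry ethanol and two of propylene oxide. Rotate through 25%, 50% and 75% Epon for a few hours each, then pure resin overnight and a fresh change, before curing for 48 hours at 60°C.

Before Monday, cut across an old block. A pale centre indicates poor osmium penetration, while a soft one points to dehydration or infiltration. Practise bisecting on spare flies too, and if it crushes the muscle, cut a window in the cuticle instead. Fix all the aged flies on schedule, but hold half in buffer at 4°C until you've checked sections from the rest.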